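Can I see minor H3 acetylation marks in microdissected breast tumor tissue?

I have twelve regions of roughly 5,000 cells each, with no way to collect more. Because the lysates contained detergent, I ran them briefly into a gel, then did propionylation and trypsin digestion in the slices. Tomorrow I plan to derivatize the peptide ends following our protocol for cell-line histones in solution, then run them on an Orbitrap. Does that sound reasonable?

The detail that matters is that your peptides come from gel slices, while your protocol was written for solution digests. If it calls for the usual hour with 1% phenyl isocyanate (PIC), expect incomplete labeling, which could push faint acetylated peaks below detection. Don't rely on just extending the incubation.

Use five times the reagent for 90 minutes at 37 °C. Working in a hood, freshly dilute 5 µl of PIC with 95 µl of acetonitrile, and add 3 µl per 10 µl of peptides in 100 mM triethylammonium bicarbonate, pH 8.5. Keep formic acid out of the preceding extraction, as it hinders the reaction. Afterward, acidify with 8 µl of 1% trifluoroacetic acid, dilute the solvent, and desalt.

Only one laboratory's optimization backs these settings, so rehearse with cell-line histones taken through a gel. Search with PIC as a variable N-terminal modification and compare labeled with unlabeled areas. At 5,000 cells, many common marks are within reach, but complete H3K27/K36 coverage needs around twenty times your input.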